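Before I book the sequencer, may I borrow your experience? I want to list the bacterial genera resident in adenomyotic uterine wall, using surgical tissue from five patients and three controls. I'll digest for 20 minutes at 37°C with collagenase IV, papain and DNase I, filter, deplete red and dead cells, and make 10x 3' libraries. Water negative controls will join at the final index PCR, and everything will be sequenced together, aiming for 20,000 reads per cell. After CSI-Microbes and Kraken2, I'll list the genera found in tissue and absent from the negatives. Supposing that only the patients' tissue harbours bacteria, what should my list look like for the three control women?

If the control women's tissue has no bacteria, you might expect an empty list. But that requires your negatives to contain everything the procedure adds, so let me follow the water through. It joins at the index PCR, having missed surgery, dissection, three enzymes, the filters, the depletion reagents, droplet formation, reverse transcription and cDNA amplification. Any of those can contribute bacterial material, and enzymes are a real concern because collagenase is itself a bacterial product.

Could that background be too small to matter? It could be beside an abundant infection, but uterine wall would have very few bacteria, and poly(dT) capture recovers their RNA poorly. A handful of contaminant reads could rival any true signal. Worse, stray DNA entering the final PCR lacks the adapters needed to amplify, so the water will probably look clean and remove almost nothing. Cell barcodes won't settle it either, since contaminants enter droplets too.

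Before booking, I'd add tissue-free blanks that start in theatre and pass through every step with the same reagent lots, ideally with clean carrier cells. Process patients and controls together, and check candidates by staining intact tissue with in situ probes.

As designed, your three controls will probably give a list of apparently resident genera, much of it shared with the patients. Expect water and reagent organisms such as Sphingomonas or Pseudomonas, and skin organisms such as Cutibacterium, even though nothing lived in that tissue.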